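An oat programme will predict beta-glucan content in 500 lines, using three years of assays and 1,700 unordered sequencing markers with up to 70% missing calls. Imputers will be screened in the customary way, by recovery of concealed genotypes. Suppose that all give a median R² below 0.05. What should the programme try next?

Model answer: The screen asks whether each fragment is right, but the application asks what the fragments say jointly. A method can fail the first test and pass the second, probably because dim signals strengthen when summed. Here markers are summed into relationships among oat lines. Retreating to means could sacrifice accuracy, and resequencing might be an avoidable expense.

In wheat, barley and maize, multivariate imputers tend to outpredict means most under heavy missingness, and near-zero recovery does not rule out a gain. For oats this is a suspicion, so the next step is to test the same imputers on the trait. Retain the gappy markers, impute all lines jointly without assay values, and keep dosages continuous. Compare random forest, a faster alternative and means on one set of repeated folds, and select whichever best predicts withheld beta-glucan values.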